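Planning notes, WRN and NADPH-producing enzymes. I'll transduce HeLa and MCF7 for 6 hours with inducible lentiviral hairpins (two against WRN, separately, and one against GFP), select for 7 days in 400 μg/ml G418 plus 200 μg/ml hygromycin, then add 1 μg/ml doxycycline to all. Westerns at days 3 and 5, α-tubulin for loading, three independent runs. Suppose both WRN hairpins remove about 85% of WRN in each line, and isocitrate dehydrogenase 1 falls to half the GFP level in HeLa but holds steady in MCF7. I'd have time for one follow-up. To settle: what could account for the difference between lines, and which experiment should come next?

Let's put up what differs between each WRN sample and its control. Both have been through lentivirus, double selection, doxycycline and hairpin expression. Doxycycline can impair mitochondrial translation, and HeLa may feel that differently from MCF7, but we compare each line with its own equally treated GFP control, so that effect should cancel. What wouldn't cancel is a sequence-specific off-target effect or an oddity of one selected pool. Yet two separate WRN hairpins would have to produce the same halving, which is unlikely. The GFP hairpin could instead be raising IDH1, but it would have to double it in HeLa alone, also a poor bet.

Next we have the denominator. WRN loss could slow growth and alter tubulin, but tubulin would need to double relative to total protein to create this result. That is improbable at equal protein loading, and a total-protein stain would show it. Knockdown is about 85% in both lines, so unequal silencing is no obvious explanation either, although the absolute amount of WRN remaining could differ.

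That leaves us with a real difference in how the lines respond. A leading candidate is p53, which HPV E6 suppresses in HeLa but which is functional in MCF7, and which shapes both the response to replication stress and metabolism. HeLa also has Rb disabled by E7, and the lines differ in tissue origin, oestrogen signalling and possibly IDH1 turnover, so two lines cannot tell us which feature matters.

We should read this as a WRN-dependent fall in IDH1 that varies with cell background, and spend the follow-up on that background. We would deplete p53 in MCF7 alongside a matched control, induce both WRN hairpins and the GFP hairpin, and blot IDH1, WRN, p53 and p21 at days 3 and 5. If IDH1 now falls with WRN loss only in p53-depleted cells, p53 explains MCF7's resistance. If it holds steady, p53 loss alone is insufficient.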